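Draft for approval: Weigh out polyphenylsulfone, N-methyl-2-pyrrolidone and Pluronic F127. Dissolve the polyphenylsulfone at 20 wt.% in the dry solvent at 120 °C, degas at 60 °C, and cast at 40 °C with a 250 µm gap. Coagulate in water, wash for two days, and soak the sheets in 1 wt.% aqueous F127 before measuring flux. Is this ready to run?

Comments: Warm handling merits attention when a recipe lists two polymers, since heat can drive them apart. With 10–15 wt.% F127 in this casting solution, there would be two phases from 20 °C to about 200 °C, and clearing would require chilling to about −16 °C and returning only to ambient.

That requires both polymers to share the solvent. Here F127 meets only the solid, washed membrane, and the casting solution is an ordinary single-polymer one. Proceed as drafted.

1. Dissolve at 120 °C and degas at 60 °C.
2. Cast at 40 °C and coagulate.
3. Wash, soak and measure flux.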